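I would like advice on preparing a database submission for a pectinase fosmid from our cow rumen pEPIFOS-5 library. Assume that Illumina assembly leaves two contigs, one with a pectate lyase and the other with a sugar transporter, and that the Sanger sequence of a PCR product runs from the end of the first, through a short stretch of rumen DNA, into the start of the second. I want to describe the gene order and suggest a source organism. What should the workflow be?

You can finish this as an ordinary single insert. Two contigs call for caution when nothing joins them, because a rumen pEPIFOS-5 clone can contain two inserts separated by two full vector backbones, even at a normal combined length. In that situation you would need long reads, assembled with the vector kept, before linking genes across the contigs.

Your PCR sequence already supplies the join. It passes from one contig to the other through rumen DNA alone, so no backbone separates them, and long reads are unnecessary.

1. Trim the poor-quality ends from the Sanger reads and build a consensus of the product. Align it to both contigs to set their order and orientation.

2. Merge the three sequences, counting each overlap once. Use the Sanger bases to fill the gap.

3. Map the Illumina reads back to the merged sequence and correct any base errors, as you would for any finished insert. Consult the chromatograms wherever short-read coverage is thin.

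4. Locate the vector junctions at the two outer ends and trim the vector away for submission.

5. Predict genes on the merged sequence. Pay attention to the former gap, since a gene that looked like two fragments may now be a single open reading frame. Assign likely functions with protein and domain searches, including a carbohydrate-active enzyme database.

6. Record the direction and spacing of the lyase, the transporter and the genes between them. These coordinates give you the neighbourhood figure.

7. Assign taxonomy using evidence from across the whole insert, and report the lowest rank on which the genes broadly agree.

In the methods, state that the gap was closed by PCR and Sanger sequencing. Submit one continuous record, and describe the lyase and transporter as linked on the same insert.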